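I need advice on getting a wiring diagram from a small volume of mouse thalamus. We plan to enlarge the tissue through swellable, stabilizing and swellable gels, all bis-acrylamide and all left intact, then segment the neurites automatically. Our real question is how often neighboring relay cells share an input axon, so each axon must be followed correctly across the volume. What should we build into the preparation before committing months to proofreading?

Quench the sample before each new casting. Your shared-input counts depend on faithfully expanded axons, and quenching improves fidelity in mouse brain, a judgment drawn from practice without side-by-side numbers. Water alone cannot strip out the old gel's still-reactive vinyl groups.

Use ultrapure water containing only 0.2% ammonium persulfate and 0.2% TEMED, for 2.5 hours at 37 °C with mild agitation. Then wash in water, for 30 minutes at 37 °C and afterward at room temperature. Apply this to the expanded first gel and the washed stabilizing gel of every sample destined for segmentation.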